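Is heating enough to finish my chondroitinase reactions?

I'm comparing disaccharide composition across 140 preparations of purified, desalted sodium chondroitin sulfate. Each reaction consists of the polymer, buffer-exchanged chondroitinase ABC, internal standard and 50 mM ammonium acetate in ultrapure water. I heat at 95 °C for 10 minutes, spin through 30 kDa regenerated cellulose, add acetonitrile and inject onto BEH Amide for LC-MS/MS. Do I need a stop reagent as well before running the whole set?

An extra reagent is worthwhile when the digest contains calcium, whether from a heparinase buffer or from a specimen such as urine. In that case, EDTA is added to 2.5 mM after digestion to guard against the BEH Amide column losing isomer separation. That advice has a narrow basis, and calcium is the presumed cause rather than a demonstrated one.

Your ingredients include no meaningful source of calcium. The substrate is a purified sodium salt, the enzyme has been exchanged out of its storage buffer, and the reaction runs in plain ammonium acetate. EDTA has no established benefit in such a preparation and would just put a nonvolatile additive into your ion source.

So go ahead as written. Your heating step inactivates the enzyme, and regenerated cellulose is a good choice for keeping polymer background low. Take standards and blanks through the same steps, let the column settle before starting, and intersperse a pooled control to follow retention and resolution, as you would in any long sequence.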